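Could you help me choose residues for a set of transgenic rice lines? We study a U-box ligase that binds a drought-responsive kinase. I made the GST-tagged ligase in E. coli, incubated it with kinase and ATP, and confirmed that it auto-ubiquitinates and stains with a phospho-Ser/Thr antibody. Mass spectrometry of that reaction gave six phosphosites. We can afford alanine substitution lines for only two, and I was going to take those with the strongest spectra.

First establish which sites your kinase modifies. Some of the six may have been phosphorylated inside E. coli, which can apparently modify a ligase enough to activate it. How commonly this happens is unknown, and a strong spectrum cannot tell you where a phosphate came from.

1. Set aside some ligase as purified. Treat another portion with lambda phosphatase in its buffer with 1 mM MnCl₂ at 30°C for two hours, titrating until the blot signal bottoms out. Process a mock in parallel.
2. Remove the phosphatase by repurifying on glutathione resin.
3. Rephosphorylate for one hour at 30°C in 50 mM HEPES pH 7.9, 1 mM DTT, 0.2 mM ATP and 10 mM MnCl₂, or your kinase's preferred metal. Include a kinase-dead reaction.
4. Compare all samples for site phosphorylation, phospho-signal relative to GST, and activity per equal amount of ligase. Make sure ubiquitinated kinase is not contributing to the ladder.

Shortlist sites that vanish with phosphatase and return only with active kinase, especially if activity follows. Keep such sites even if they were also present as purified. Test their alanine mutants in vitro, then use your two lines to test regulation in rice.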